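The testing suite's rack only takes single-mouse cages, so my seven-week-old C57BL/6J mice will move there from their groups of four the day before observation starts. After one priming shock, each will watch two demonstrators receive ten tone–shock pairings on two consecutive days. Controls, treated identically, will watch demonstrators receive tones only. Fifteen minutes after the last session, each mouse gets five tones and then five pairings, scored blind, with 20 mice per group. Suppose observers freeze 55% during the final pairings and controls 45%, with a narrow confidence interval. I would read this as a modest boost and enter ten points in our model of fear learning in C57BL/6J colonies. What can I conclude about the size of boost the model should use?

The comparison is well protected against the usual objections. Both groups receive the priming shock, hear the tones and see other mice, so none of these alone explains a difference. Scoring is blind, the interval is narrow, and freezing near 50% leaves room in both directions. Freezing during the final pairings may combine fear acquired by watching with faster direct learning, but the five preceding tones will help separate these, and either counts towards an overall boost.

The remaining issue is whether these mice represent those in the model. Colony mice ordinarily live in groups. These will lose their cagemates in late adolescence, begin observing a day later, and be tested after about two days alone. It is tempting to say that this cancels because the controls are isolated too. However, subtraction removes only effects that are equal in both groups, such as a general rise in freezing. It cannot remove a change in how strongly a mouse responds to another's distress, because only the observers see demonstrators shocked.

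Such a change is plausible, since the treatment is itself social. Recent separation could heighten arousal and attention to other mice, enlarging the boost, or the stress could impair learning and shrink it. The brevity of the isolation offers little reassurance, as observation falls during the initial adjustment. Testing after fifteen minutes also means that lingering arousal could contribute. Ten points is therefore neither an upper nor a lower bound for group-housed mice, and a narrow interval says nothing about this uncertainty.

The result would support a ten-point, short-term boost in newly isolated mice under this protocol. The colony value might be similar, but this design cannot show that, so I would not enter ten as a general parameter.

I recommend running observers and controls under both housing conditions. Because the suite's rack cannot take groups, keep both sets in the colony room and bring them over identically for each session. Assign housing by cage, and treat the original cage as a cluster in the analysis. The model should then use the observer-minus-control difference from the group-housed mice, with its interval, labelled as an effect measured at fifteen minutes.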